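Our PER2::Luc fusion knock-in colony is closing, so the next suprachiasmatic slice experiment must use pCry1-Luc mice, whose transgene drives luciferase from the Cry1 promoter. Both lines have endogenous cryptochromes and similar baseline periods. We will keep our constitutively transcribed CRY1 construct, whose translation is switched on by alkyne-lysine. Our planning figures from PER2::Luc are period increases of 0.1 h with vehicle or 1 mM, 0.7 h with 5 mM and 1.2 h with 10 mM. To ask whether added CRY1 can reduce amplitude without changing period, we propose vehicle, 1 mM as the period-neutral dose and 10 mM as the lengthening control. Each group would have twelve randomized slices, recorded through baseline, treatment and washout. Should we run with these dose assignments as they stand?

Your design depends on 1 mM adding enough CRY1 to affect amplitude while leaving period alone. The construct and its switch are unchanged, so a given dose should make a similar amount of protein. Vehicle, randomization and washout cover handling effects and the gradual damping of slices.

What remains is whether the two clocks respond equally to that protein. The pCry1-Luc transgene reports transcription and leaves PER2 native. In the knock-in, luciferase is fused to PER2 itself, which binds CRY1 and helps govern its stability and nuclear entry. Your planning figures therefore come from a clock with an altered version of the added protein's partner. Endogenous cryptochromes and similar baseline periods show that the lines run alike at rest, but do not establish equal sensitivity to extra CRY1.

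A difference would probably matter little at 10 mM, which only has to lengthen period clearly. It could be decisive at 1 mM. Your figures rise by roughly 0.12 h per mM overall, so that dose may simply lie at the foot of a continuous response. If slices with native PER2 are more sensitive, it could lengthen period by several tenths of an hour. You would then have two lengthening doses and no test of your question, however precise twelve slices made the result.

The new reporter also affects interpretation, since CRY1 represses the Cry1 promoter. A smaller rhythm would show reduced amplitude of that transcriptional output, without necessarily showing the same reduction throughout the clock. That limits the wording of your conclusion but does not prevent the experiment.

I would not fix these assignments yet. First run a small dose series in pCry1-Luc slices, using vehicle and about 0.25, 0.5, 1 and 10 mM, with each slice compared against its own baseline. Then run your twelve-slice groups using the highest dose whose period change stays within a preset margin of vehicle, and call it period-neutral only if the confidence interval in the main experiment also falls within that margin.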